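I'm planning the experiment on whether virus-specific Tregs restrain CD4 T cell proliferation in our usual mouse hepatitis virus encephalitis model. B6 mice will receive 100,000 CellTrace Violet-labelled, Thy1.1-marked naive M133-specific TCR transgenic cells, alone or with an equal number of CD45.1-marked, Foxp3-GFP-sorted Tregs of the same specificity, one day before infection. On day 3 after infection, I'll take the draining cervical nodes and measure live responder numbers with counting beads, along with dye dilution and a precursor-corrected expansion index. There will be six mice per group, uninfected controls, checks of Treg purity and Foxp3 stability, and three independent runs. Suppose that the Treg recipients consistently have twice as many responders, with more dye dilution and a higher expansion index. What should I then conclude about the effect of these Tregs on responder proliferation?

A twofold difference is only one extra division, or the departure of half the cells, and day 3 is a time when either could happen. Allowing a day or so for antigen to arrive and another before the first division, your fastest responders could have divided four or five times. That is about when they regain S1P1 and begin leaving the node, and the most divided cells tend to leave first.

Those cells account for much of your count. Imagine 100 precursors, of which 80 divide twice and 20 divide five times. They yield 960 cells and an expansion index of 9.6. If three quarters of the most divided cells leave, you recover 480 cells, with brighter dye and an index of about 5.6. Tregs that merely delayed that exit would give you twice the responders, more dilution and a higher index, with no change in proliferation. Precursor correction cannot restore missing cells, so your three readouts could agree for the same misleading reason.

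The congenic markers rule out counting Tregs as responders, and your purity and Foxp3 checks make contaminating effectors unlikely. Uninfected controls cover division unrelated to infection, while three consistent runs make chance a poor explanation. Real enhancement remains possible, for instance if Tregs blunt early viral control and increase the antigen supply. But they could also alter the dendritic cell and chemokine signals that govern departure, or help divided cells survive.

I would conclude that these Tregs increase the accumulation of divided responders in the draining nodes on day 3, and that their effect on proliferation is unresolved. I am sure of that limit, though unsure how much exit occurs this early in your model. To separate the explanations, run both groups with and without FTY720, starting about 36 hours after infection so that initial recruitment is largely spared. If the gap closes or reverses because the responder-only nodes catch up, retention is the likely cause. If it persists with exit blocked, you have good grounds for greater local expansion.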